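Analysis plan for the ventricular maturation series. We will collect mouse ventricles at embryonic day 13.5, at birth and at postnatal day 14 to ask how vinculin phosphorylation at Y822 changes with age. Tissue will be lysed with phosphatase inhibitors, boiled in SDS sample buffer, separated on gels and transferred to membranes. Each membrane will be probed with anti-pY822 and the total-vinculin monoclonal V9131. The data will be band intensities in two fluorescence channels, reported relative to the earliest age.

The standard analysis divides phospho-signal by total protein, which misleads when applied pixel by pixel to fixed developing heart. There, pY822 mainly appears in cytoplasmic puncta while the monoclonal marks adhesions. Our samples, however, will be denatured and blotted, so total vinculin is an appropriate reference for relative trends. We will subtract local background from unsaturated bands and divide pY822 by total vinculin in each lane. Each ratio will then be expressed relative to the mean embryonic day 13.5 ratio on the same membrane.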